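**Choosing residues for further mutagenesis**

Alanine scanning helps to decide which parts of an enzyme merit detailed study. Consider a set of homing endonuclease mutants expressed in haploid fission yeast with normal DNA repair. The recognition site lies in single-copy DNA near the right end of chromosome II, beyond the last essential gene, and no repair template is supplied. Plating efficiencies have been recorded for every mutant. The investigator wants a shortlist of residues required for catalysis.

These counts cannot supply that shortlist, because active and inactive mutants may both plate normally. After cutting, the dispensable tip is lost, and degradation can travel roughly 20 kb inward to a repeat that acquires a new end by recombination. Nearly all cells may recover. Few sites have been characterized, so check yours by Southern blot soon after induction. To classify residues, repeat the assay at an internal site with essential genes on both sides and no nearby flanking direct repeats. Confirm that the wild-type enzyme kills there, then compare induced/uninduced colony ratios, normalized to a no-site control.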